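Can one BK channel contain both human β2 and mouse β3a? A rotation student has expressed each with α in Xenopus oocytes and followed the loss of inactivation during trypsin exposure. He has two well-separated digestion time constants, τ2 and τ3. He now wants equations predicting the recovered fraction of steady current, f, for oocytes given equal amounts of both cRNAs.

Each inactivation domain survives with probability a = exp(−t/τ2) or b = exp(−t/τ3), and recovery requires losing all four. With β2 fraction p, mixing gives f = [1 − pa − (1 − p)b]^4, whereas segregation gives f = p(1 − a)^4 + (1 − p)(1 − b)^4.

These converge as p approaches one. Equal injections land near that limit, because β2 outcompetes β3a however well β3a expresses alone. Therefore, inject β2:β3a at 1:R, with R = 4, 8, 12 and 24, using one oocyte batch and unchanged stocks. Weighting β2 by its advantage s gives p = s/(s + R). Fit each model with one s across all ratios, then compare residuals.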